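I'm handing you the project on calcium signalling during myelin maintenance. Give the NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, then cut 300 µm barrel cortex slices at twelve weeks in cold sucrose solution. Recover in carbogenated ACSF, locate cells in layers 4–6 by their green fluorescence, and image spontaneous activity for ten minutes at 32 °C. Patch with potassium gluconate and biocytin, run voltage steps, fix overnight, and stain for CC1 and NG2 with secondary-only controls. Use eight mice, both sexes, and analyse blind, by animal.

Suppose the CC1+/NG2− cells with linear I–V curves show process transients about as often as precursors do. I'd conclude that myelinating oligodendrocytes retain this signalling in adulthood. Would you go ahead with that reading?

A precursor labelled at P3–5 passes the active reporter to all its descendants, and those keep dividing and differentiating into adulthood. At twelve weeks, a green cell could therefore have been myelinating for two months, or could have left the precursor state two days ago. The early tamoxifen pulse does not tell you when it differentiated.

That matters because a differentiating cell loses NG2, gains CC1 and sheds much of its voltage-gated current before it has established sheaths. A premyelinating oligodendrocyte could pass all three of your criteria while still showing precursor-like calcium activity, and many such cells die without ever myelinating.

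These cells should be a minority of CC1-positive cells at this age, but you aren't sampling at random. GCaMP3 is dim at rest, and compact myelin holds very little cytoplasm. Choosing visibly green cells with resolvable processes and patchable somata could enrich for young or active cells. Their transients might then match those of precursors even if established oligodendrocytes were nearly silent.

Slicing also severs axons and stresses cells, which could shift event rates. However, cold cutting, recovery and a comparison within the same preparation make that a general limit of slice work. Dialysis by the pipette cannot explain the transients because you image first. Your secondary-only controls address background staining, although they cannot make CC1 specific for myelinating cells.

I wouldn't adopt that reading yet, and would make one addition: use the biocytin fills to reconstruct each imaged cell, counting it as myelinating only if its processes connect to MBP-positive internodes. If those cells show transients at precursor-like rates, your conclusion is reasonable for adult slices. Until then, the result supports signalling in differentiated oligodendrocytes of uncertain myelination status. I'm confident the current criteria leave that ambiguity, though unsure how much of your sample it affects.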